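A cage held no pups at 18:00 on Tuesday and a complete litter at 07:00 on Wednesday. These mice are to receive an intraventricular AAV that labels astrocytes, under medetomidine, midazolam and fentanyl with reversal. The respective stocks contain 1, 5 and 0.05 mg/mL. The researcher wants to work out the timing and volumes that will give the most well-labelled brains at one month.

A usable brain requires both survival and expression, so:

Expected yield = pups treated × probability of survival × probability of adequate coverage among survivors.

Coverage generally declines with age, which suggests injecting immediately. With these drugs, however, survival is close to zero before 48 hours and high at 48-72 hours, possibly because the heart and breathing have matured. No gain in coverage offsets a survival term near zero. The procedure follows from this.

1. **Fix the age first.** The youngest pup could have arrived at 07:00 on Wednesday, so the window opens at 07:00 on Friday. Choose 13:00, when the pups are between 54 and 67 hours old.
2. **Remove background risk.** Confirm that the litter is not already losing pups.
3. **Derive the volumes.** Since mg/kg equals µg/g and mg/mL equals µg/µL, volume in µL is dose × weight ÷ concentration. Have the veterinarian confirm medetomidine 0.5, midazolam 5 and fentanyl 0.05 mg/kg. A 2 g pup then needs 1, 2 and 2 µL subcutaneously, or 2.5 µL/g altogether.
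4. **Limit exposure.** Once anaesthesia is deep, at 5-10 minutes, inject no more than 2 µL per ventricle. Reverse by 30 minutes after induction using atipamezole 2.5, flumazenil 0.5 and naloxone 1.2 mg/kg. Replace the analgesia that naloxone removes.
5. **Measure survival late enough.** Deaths can lag waking by 12-24 hours, so counting awake pups can grossly overestimate it. Provide warmth and revisit breathing, colour and milk spots throughout 24 hours, then daily. The boundary is imprecise because evidence is scarce, so compare a few pups with untreated littermates for at least a day before committing others.
6. **Measure coverage independently.** If histology disappoints, alter capsid, titre or sites. Moving earlier would collapse the survival term unless another anaesthetic were approved.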